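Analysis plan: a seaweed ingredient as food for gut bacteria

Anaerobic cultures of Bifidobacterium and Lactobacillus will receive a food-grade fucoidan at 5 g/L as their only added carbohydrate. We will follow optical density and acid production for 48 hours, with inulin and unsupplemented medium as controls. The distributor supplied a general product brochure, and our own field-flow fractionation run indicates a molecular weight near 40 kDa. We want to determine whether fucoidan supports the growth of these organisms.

Test the powder for fucose and sulfate, straight from the bag, before inoculating any cultures. Field-flow fractionation reports size and cannot establish identity. A product with a believable molecular weight may be largely mannitol or glucose-based material, which some of these bacteria could ferment. That false prebiotic effect is a prediction, but neither planned control would expose it.

1. Quantify the sugars. Treat 10 mg with 2 M trifluoroacetic acid at 120 °C for two hours, evaporate the acid, take up the residue in water and filter. Analyze it by anion-exchange chromatography with pulsed amperometric detection, calibrated with fucose, glucose, mannitol and uronic acids. Work in milligrams per gram of powder, since fucose can dominate the detected sugars while making up little of the mass.

2. Inject an unhydrolyzed sample as well. This shows the free sugars and mannitol that the bacteria would meet immediately.

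3. Record an infrared spectrum and look for sulfate at 1210–1260 cm⁻¹. Its absence is a strong warning, however convincing the bands at 1000–1100 cm⁻¹ look.

4. Obtain carbon and sulfur percentages by combustion, or by plasma emission for very low sulfur. Calculate 2.25 × (%S/%C) to estimate sulfates per sugar, taking residues to have six carbons and all sulfur to be bound sulfate. No pass mark has been validated, so compare with a verified fucoidan where possible.

5. Require the sugar, infrared and elemental results to agree. Replace a lot that lacks fucose or sulfate, because purification cannot rescue it. Call it a mixture if other components predominate.

6. Run the cultures with a confirmed lot, adding a control matched to its free sugars and mannitol. Compare growth and acid production with that control to see how much those small molecules explain.

If the instruments are unavailable, send out a sample or obtain composition data for this particular lot. Until then, record the lot number and describe the treatment as 5 g/L of a product "sold as fucoidan, identity unverified."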